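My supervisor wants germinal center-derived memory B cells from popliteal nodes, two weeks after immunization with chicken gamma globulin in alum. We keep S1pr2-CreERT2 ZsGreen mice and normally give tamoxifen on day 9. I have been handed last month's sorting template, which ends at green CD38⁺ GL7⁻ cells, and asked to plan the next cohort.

Roughly half that gate may never have entered a germinal center, since the driver also tags activated cells that become memory directly. Delaying tamoxifen won't help, excluding IgM and IgD discards genuine targets, and bait may concentrate contaminants.

I need the Vav-tTA/tetO-H2B-mCherry division reporter crossed in. I'll start doxycycline on day 6 and collect green memory whose mCherry has faded to germinal center levels, giving mostly the right cells. Other groups report mixed outcomes, so I'll test whether these cells have more mutations than their bright counterparts.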